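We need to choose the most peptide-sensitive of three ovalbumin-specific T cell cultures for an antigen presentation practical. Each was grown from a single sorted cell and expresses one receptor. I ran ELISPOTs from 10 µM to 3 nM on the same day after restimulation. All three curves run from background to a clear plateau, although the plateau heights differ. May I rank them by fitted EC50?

A quick ranking by spot count at one dose would confuse response size with sensitivity, and your EC50 ranking avoids that. EC50 can mislead in polyclonal lines, where a sensitive minority adds a low-dose tail while the majority sets the midpoint. Each of your cultures is a clone, so there is no minority receptor to uncover by diluting further. Fit each curve with its own plateau, estimate log EC50 with a confidence interval, and choose the lowest. Confirm the order on another day if the values are close.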